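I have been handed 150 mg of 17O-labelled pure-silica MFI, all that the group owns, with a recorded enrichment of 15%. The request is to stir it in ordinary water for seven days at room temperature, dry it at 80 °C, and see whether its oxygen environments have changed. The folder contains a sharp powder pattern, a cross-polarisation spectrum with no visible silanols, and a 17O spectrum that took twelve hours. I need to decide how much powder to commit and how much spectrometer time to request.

Framework oxygen in a pure-silica zeolite exchanges with liquid water, starting within hours at room temperature. The pores need not fill. A little water gets in, probably gathering at defects, and Si–O–Si bonds break and re-form. The clean spectra in my folder offer no protection, and repeating the diffraction afterwards would not tell me whether the label had stayed.

I will start with an estimate. The exchanged fraction is f = (x − x0)/(xw − x0), where x0 and x are the framework's initial and final 17O fractions and xw belongs to the water, which is in excess. For MFI stirred for a week, I should allow about a third. That comes from uptake behaviour and may not fit this batch. I cannot scale it linearly to other durations, since exchange can level off.

Next comes the cost. Ordinary water has almost no 17O, so about 1 − f of the signal remains, and my 15% becomes roughly 10%. Scans increase by 1/(1 − f)². Taking f = 0.35 gives a factor of 2.4, or about 29 hours for the same mass, and longer for less.

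The biggest decision is therefore to keep most of the batch dry. Unlabelled MFI can show whether water causes damage. For the oxygen spectrum, I will treat only a small labelled portion, using exactly the requested duration, stirring and drying. Shaking might reduce both exchange and damage, but it would no longer represent the requested treatment.

Afterwards I will weigh the dried portion and compare its short-flip-angle 17O MAS intensity per milligram with a known standard, allowing several percentage points of uncertainty. That gives x and hence f. If our standard has ever been wet, it needs recalibrating first. Triple-quantum MAS, which excludes mobile water, will confirm that the remaining label sits in Si–O–Si sites.

Finally, I will assess damage separately by 29Si NMR and diffraction. A weaker oxygen spectrum alone would not mean that the framework had degraded.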